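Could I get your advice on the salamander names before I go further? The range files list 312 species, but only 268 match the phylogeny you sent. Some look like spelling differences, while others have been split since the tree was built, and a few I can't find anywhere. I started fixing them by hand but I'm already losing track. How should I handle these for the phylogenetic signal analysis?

Stop editing the names directly and build one lookup table, applied by script to the untouched originals. Give it 312 rows, with columns for range name, accepted name, tree tip, type of change and source. Use one dated authority, such as Amphibian Species of the World, for both the ranges and the tree.

Then work through the 44 mismatches in this order:

- For spellings, standardise spaces, underscores and capitals, then use adist in R to suggest matches among unused tips. Confirm each by eye.
- For synonyms and genus changes, link to the existing tip. Searching by epithet often finds these, though its ending may have changed.
- For splits, keep one daughter species on the parent's tip, ideally the one whose population was sequenced, otherwise the one retaining the name. Check that its trait values don't pool the old, broader species.
- For names you can't find, try AmphibiaWeb and the range file metadata. Exclude any still unresolved and record why.

Run the main analysis on species with their own tip, checking for duplicates and confirming the match with geiger::name.check. I wouldn't graft on the others here, because invented branch lengths can distort signal, and Blomberg's K is especially sensitive to very short tips. Even 268 species is ample for K or Pagel's lambda.

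Finally, see whether the exclusions cluster in one genus or at one end of the trait range. If so, add them beside their closest relatives across about 100 randomised trees and report whether the conclusion holds.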